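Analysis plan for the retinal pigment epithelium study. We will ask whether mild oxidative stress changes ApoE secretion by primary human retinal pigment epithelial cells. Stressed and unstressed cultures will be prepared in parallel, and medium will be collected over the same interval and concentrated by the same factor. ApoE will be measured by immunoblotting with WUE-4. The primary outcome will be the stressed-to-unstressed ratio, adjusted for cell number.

The customary analysis would divide stressed by unstressed band intensity and trust the shared membrane to cancel any detection bias. That works only if the bias is equal in both groups. For ApoE3 from Huh-7.5 hepatoma cells, sialic acid lowers the WUE-4 signal even after denaturing electrophoresis, and removing it raises the signal with no ApoE added. Since sialylation varies with cell type, treatment and compartment, a stress-induced increase could resemble a fall in secretion or conceal a rise.

Why does the sugar lower the signal? It may weaken antibody binding. Alternatively, desialylated ApoE may stay on the membrane better or be easier to quantify as a single band, which would affect other antibodies as well. Our procedure does not depend on which explanation is right.

The effect is known in hepatoma-derived ApoE, so we will test whether it influences our retinal comparison as follows.

1. Each harvested concentrate, from both groups, will be divided into replicate aliquots of equal volume.
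2. Half will receive neuraminidase to remove sialic acid. The others will receive buffer only, as mock digests.
3. All aliquots will be incubated for one hour at 37°C before SDS-PAGE.
4. Digests and mocks from each stressed culture and its control will be blotted together.
5. We will confirm that any upper bands in the mocks collapse into a faster band in the digests before quantifying.
6. All ApoE bands in each lane will be summed, and the total adjusted for cell number.
7. The stressed-to-unstressed ratio will be calculated once from the digests and once from the mocks, with the replicate scatter for each.

A shift between the two ratios that exceeds replicate scatter will be taken to show that sialylation affects the comparison. We will present both ratios, with the digested one fixed in advance as the primary outcome.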